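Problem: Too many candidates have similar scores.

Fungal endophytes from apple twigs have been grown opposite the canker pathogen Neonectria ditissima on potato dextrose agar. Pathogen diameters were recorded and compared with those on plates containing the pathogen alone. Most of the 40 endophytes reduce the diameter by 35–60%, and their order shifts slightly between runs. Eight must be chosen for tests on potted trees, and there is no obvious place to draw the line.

Likely cause: Much of the reduction may come from simply sharing a dish. Similar diameters can also conceal very different outcomes, because a colony that was killed after expanding can be as wide as one that is alive and stalled. More precise measurement will not separate them, but subculturing can.

Remedy:

1. Set up at least three plates per candidate against each of two or more pathogen strains. An endophyte may be lethal to only one.

2. Run the pathogen alone, against a non-antagonistic isolate, and against itself. Self-pairing can cut growth by nearly half, so establish your own baselines.

3. Read the plates before the lone pathogen reaches the edge. Use inhibition = 100 × (C − T)/C, where C is its diameter alone and T its diameter when paired. Look for loss of color, which may signal lysis and appear only in the second week.

4. Subculture the pathogen from all plates, including low scorers and controls. This is the essential step. Use one borer size and one sampling position, avoid the endophyte, and place the plugs on fresh agar.

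5. Wait for good control growth, allowing about two weeks. Use vitality = 100 × treated regrowth/control regrowth, omitting the plug. No regrowth suggests a kill, while a value close to 100 shows reversible suppression.

6. Confirm that replicates match and that the outgrowth is Neonectria. If the endophyte appears, mark the result as uncertain, since it may be holding back a living pathogen.

7. Keep both values separate for each strain. Choose first the candidates that prevent or severely limit recovery of one strain and exceed baseline inhibition on the rest. Make up the eight with remaining killers and the best reversible inhibitors.

8. Identify each choice and check its safety. Aggressive fungi that overrun the colony may themselves cause plant disease.

Cautions: These priorities rest on limited evidence, with no tested weighting or proof that killers protect trees better. Try both groups on trees, preferably under natural mixed infection. Endophytes that act by inducing resistance will go undetected on plates.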